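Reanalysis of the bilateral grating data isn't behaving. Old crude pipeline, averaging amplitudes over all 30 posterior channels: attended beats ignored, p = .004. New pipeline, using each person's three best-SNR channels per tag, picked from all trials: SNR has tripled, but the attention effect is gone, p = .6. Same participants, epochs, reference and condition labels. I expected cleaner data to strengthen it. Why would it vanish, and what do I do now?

Most likely, your best-SNR channels aren't the ones carrying the attention effect. Picking from all trials avoids circularity, but assumes attention simply scales a fixed topography. The effect can be contralateral, around PO7 or PO8, but can also lie ipsilateral to a grating whose response peaks contralaterally, possibly because attention broadens the response. The 30-channel average covered both sides, and your selection may have dropped the sites that mattered. If tags swapped sides between trials, picking per tag would also favour the midline.

Plot attended, ignored and difference maps for each tag and side, and mark the selected channels. Then run the new code on all 30 channels, the chosen three and the remaining 27. If the effect survives in the 27 and sits away from your picks, in either hemisphere, you have your explanation.

If all 30 don't reproduce the old result, something else changed. Check channel indices and tag-to-side mapping, and whether you now test SNR instead of amplitude or average trials before the FFT instead of after. Averaging first cancels signal if the flicker's starting phase varies.

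The other possibility is that the original effect wasn't in the SSVEP. Raw amplitude includes background activity, and alpha is stronger ipsilateral to the attended side, which matters especially for tags around 8 to 13 Hz. Repeat the old analysis on neighbouring frequency bins. If they show the same effect, subtract their mean from the tag amplitude and see what remains. Compare effect sizes and confidence intervals too, using (attended − ignored)/(attended + ignored). A similar mean with a wider interval suggests three channels simply give a less stable estimate.

Going forward, I'd test attended versus ignored with a cluster-based permutation test over all electrodes, which doesn't assume where the effect lies. Run it for each tag and side with at least 1,000 permutations, correcting for the number of tests. For an unbiased effect size, define each person's channels from the other participants. If topographies vary a lot, select channels by attention effect in half the trials and test in the other half. Report both existing analyses, label the follow-ups exploratory, and fix the analysis before your next dataset.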